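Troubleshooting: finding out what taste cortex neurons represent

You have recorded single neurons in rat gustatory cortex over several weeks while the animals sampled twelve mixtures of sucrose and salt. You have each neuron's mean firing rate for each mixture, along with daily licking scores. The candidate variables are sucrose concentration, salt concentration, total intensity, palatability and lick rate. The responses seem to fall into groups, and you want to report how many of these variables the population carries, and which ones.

Reporting the best-scoring match between clusters and variables is likely to leave real variables out. Sucrose and palatability are correlated, so their clusters can merge, and daily shifts in preference blur them further. Chance correction also penalises extra variables.

Pool only sessions with similar preferences. Centre responses and candidates, scale them to unit length, and add mirrored responses if either sign is possible. Confirm that clustering exceeds that in category-free simulations. Run spherical k-means at several cluster counts to obtain partitions U. For each candidate subset, assign responses to the nearest signed variable by cosine similarity to obtain V. Score the adjusted mutual information:

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]).

Here MI is mutual information, E[MI] its chance expectation and H entropy.

Report the best subset at every size, but choose the size separately, adding variables by regression while each explains at least another 5% of responses. The AMI peak might find only half. That estimate rests on little evidence, so simulate known variables with your own correlations and variability, and count how many come back.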